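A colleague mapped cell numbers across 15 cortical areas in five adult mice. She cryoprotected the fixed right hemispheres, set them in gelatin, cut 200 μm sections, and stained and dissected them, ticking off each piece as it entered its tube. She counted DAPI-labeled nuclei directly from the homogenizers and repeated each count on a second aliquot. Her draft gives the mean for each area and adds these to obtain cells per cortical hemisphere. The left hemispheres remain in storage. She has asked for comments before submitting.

The draft needs a measurement of recovery before these numbers can be called absolute. This sort of preparation can leave the sum around 25-30% low despite a complete checklist and no washing. Repeat aliquots test only sampling precision. Blade damage would explain just a few percent, and the remainder probably builds up during trimming and transfers.

She should dissect each stored left cortex in one piece and count it. Outer boundaries and white matter must be treated identically on both sides, since any difference will masquerade as loss. For each mouse, she should divide the left total by the right sum, multiply all 15 areas by that factor, and only then average. The paper should include uncorrected counts and individual factors.

Corrected sums will automatically equal the intact totals, so the useful checks are consistent factors among mice and agreement of intact totals with independent counts of identically defined cortex. Scaling assumes symmetry and cannot fix selective loss.

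If the stored tissue proves unusable, she could apply about 1.4, explicitly as a borrowed estimate. That value rests on little evidence and warrants a range of at least 1.25-1.6.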